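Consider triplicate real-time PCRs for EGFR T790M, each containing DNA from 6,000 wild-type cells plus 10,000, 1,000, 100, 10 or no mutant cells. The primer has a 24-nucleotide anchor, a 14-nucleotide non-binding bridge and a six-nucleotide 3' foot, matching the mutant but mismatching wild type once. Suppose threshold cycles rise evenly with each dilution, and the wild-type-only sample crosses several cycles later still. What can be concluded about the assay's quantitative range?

I'll follow the mutant sequence from the cells to the threshold cycle. Extraction loses some DNA, and a mutant cell may carry more than one T790M copy, but within a dilution series those factors should scale all the points alike. They affect the conversion from cells to copies without bending the line. At ten cell equivalents, sampling adds roughly 30% variation if there is one copy per cell, or about half a cycle, which is small beside the 3.3 or more cycles between tenfold steps.

Next, the anchor binds both alleles, and the short foot decides which gets copied. Some mutant templates will be missed in any one cycle, but they remain available for the next. Once the primer is incorporated, later products match its whole length, bridge included, and amplify normally. Inefficient initial priming therefore adds a roughly constant delay and preserves the dependence on input.

The route that could mislead me is wild-type DNA turning into signal. An occasional extension from the mismatched foot creates a product that then amplifies like the mutant one, and there are roughly 12,000 wild-type copies per tube. The wild-type-only reaction measures exactly this background, along with any primer artefacts. If it crosses three to five cycles after the ten-cell sample, it amounts to roughly 3 to 12% of that sample's signal, or about one mutant cell equivalent at most. To compromise the lowest standard, it would have to be comparable to that standard's signal, and I would then see the last dilution step compressed. The even spacing shows that this isn't happening appreciably.

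I conclude that the assay is quantitative across the tested range of 10 to 10,000 mutant cells, a thousandfold span, in DNA from 6,000 wild-type cells. The lowest point, about one mutant cell per 600 wild-type cells, is distinguishable from background, although it will be the least precise. Quantification below ten cells has not been established.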